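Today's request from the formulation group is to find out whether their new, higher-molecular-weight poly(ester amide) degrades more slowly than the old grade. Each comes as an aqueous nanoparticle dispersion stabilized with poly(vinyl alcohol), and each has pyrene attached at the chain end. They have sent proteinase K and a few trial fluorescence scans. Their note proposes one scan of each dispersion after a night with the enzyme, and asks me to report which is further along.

I must record each grade's intact baseline and then follow its whole rise in I_III/I_I, because time to the peak is what compares their rates. The proposed morning scan cannot do this. The ratio may climb and then slip partway back, so the same number could belong to early or late digestion.

I also need to remember the direction. The label reports water-like surroundings in intact particles, roughly 0.6, and breakdown adds about ten percent. If I assumed that lower meant more degraded, I could reverse the answer.

Both grades get matched particle and enzyme concentrations, with all readings at 37 °C. With excitation at 339 nm, I will track ΔR = R(t) − R(0), where R is emission at 387 nm over emission at 376 nm. Scans will be minutes apart at first and continue until the curves flatten.

Since this behaviour has little validation across polymers, each grade also gets an enzyme-free cuvette and a hydrolysed reference (2 mM NaOH, 24 hours, 37 °C). If the new grade reproducibly peaks later, I will call it slower, without calling that time complete degradation.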